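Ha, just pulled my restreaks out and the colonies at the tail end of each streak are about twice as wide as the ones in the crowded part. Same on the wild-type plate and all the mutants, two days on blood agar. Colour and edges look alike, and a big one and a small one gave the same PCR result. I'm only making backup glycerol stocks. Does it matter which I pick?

No, either is fine. Colonies at the tail end grow bigger because they have fewer neighbours competing for nutrients, and the same pattern on the wild type, with matching appearance and PCR, fits that nicely.

Take a well-isolated one from each plate, since it's the most likely to be a single clone. Grow it in your usual broth to late log or early stationary phase, mix 1:1 with sterile 40 to 50% glycerol (pre-reduced if these are anaerobes), and freeze at −80 °C. Make two vials per strain and keep one in another freezer if you can.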